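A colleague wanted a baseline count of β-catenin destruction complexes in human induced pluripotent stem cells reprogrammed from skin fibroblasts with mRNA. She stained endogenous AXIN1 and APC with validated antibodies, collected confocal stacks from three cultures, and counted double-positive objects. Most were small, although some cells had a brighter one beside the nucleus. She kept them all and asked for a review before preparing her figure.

Double-positive spots arise wherever enough AXIN1 and APC lie close together to stand out from the cytoplasm, so their meaning depends on what brought the proteins together. In HEK293 cells, resident adenoviral E1B-55k can collect both, along with DVL2 and tankyrase, into typically one perinuclear aggregate of 1–4 µm, even at endogenous levels. Labs differ in how clearly they see this. Anyone using that lineage should check by E1B-55k co-staining, score the aggregates separately, and confirm by knockdown and in an unrelated line.

These stem cells came from skin fibroblasts treated with mRNA and carry no E1B-55k. That cause is absent, and a position beside the nucleus does not by itself make a spot artificial. She was right to keep the brighter objects, and she needs no viral protein stain or knockdown.

The ordinary analysis can go ahead as follows.

1. Check background, bleed-through and channel registration with the usual controls.
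2. Segment AXIN1 and APC in three dimensions, using the same threshold rule for every culture.
3. Count the objects that meet a fixed overlap criterion, including perinuclear ones, and assign each to a cell.
4. Estimate chance overlap by shifting one channel within the cytoplasm.
5. Report counts, sizes and diffuse intensity for at least 100 cells, showing each culture separately.

The legend should call the spots candidate complexes, since overlap does not demonstrate β-catenin degradation. It should also note that native complexes may be too small for confocal imaging to resolve, so a diffusely stained cell may still contain them. With that wording, she can prepare the figure as planned.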